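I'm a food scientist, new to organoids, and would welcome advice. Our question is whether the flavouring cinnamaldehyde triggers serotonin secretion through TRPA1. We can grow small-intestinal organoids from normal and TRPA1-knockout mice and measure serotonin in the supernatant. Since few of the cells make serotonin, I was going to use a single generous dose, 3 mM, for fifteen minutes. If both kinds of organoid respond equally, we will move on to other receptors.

Run both genotypes through a range of concentrations before committing to one. You could try 0.01, 0.03, 0.1, 0.3, 1 and 3 mM, in separate wells with equal solvent and exposure time. Subtract baseline secretion, normalise to the amount of tissue, and repeat with independent cultures. At each dose, calculate normal minus knockout secretion and judge that difference against the variation between cultures.

Equal responses at 3 mM alone would not justify dropping TRPA1. A concentrated drug can cause secretion without its receptor. Lidocaine does this in mouse nerve, where CGRP release depends heavily on TRPA1 at 10 mM, yet knockouts resemble normal tissue at 30 mM. Normal nerves actually release less at the higher dose, so it does not even buy a stronger signal.

Whether cinnamaldehyde does likewise in your organoids is for the series to show, and the lidocaine values are no guide to your dose. Look out for knockout secretion that climbs, or normal secretion that turns downward. Take forward the concentration that best tells the genotypes apart, and confirm it in new cultures.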